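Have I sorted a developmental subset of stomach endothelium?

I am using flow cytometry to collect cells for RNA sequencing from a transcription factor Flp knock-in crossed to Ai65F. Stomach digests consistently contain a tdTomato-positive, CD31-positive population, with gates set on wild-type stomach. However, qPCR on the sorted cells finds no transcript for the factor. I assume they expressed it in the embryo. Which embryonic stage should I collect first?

Before collecting embryos, run stomachs from Ai65F mice that have no driver. This reporter can make tdTomato on its own in vessels of the gut, trachea and bladder, so background is the leading explanation. Wild-type gates cannot reveal it because those mice lack the reporter. Your qPCR cannot settle it either, as both leak and embryonic expression predict red cells without adult transcript.

Keep reporter dosage, digestion, antibodies and cytometer settings the same, and compare the red fraction within the CD31 gate. If the population appears in both genotypes, do not assign it to your factor's lineage. If it requires Flp, an embryonic series becomes reasonable. The vascular background is only qualitatively described, so there is no standard percentage to subtract.

Also check your dark fraction before treating it as nonexpressing. Assay transcripts in individual red and dark cells, then divide red expressing cells by all expressing cells, weighting for each fraction's abundance. Repeat this for each tissue you sort, because one cross can recover most expressing cells at one site and miss most elsewhere.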